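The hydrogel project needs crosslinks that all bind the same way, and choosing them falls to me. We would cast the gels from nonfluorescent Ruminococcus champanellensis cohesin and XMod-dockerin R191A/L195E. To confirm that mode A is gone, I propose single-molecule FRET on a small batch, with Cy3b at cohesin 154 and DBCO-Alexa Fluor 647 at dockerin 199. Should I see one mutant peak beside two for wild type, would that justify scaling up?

The acceptor at position 199 would be in my test batch and absent from the gel. Terminal though it is, that label biases this mutant against mode A. The FRET peak disappears, whereas dye-free pulling puts around two thirds of the mutant's complexes in that mode. Wild type holds on to both peaks, so it offers false comfort.

I'll make labeled and unlabeled versions of the mutant and compare them by force spectroscopy, with unlabeled wild type as the positive control. Each partner needs a site-specific anchor and a ddFLN4 marker. Pulling at 400 nm/s, I'll take curves with both markers unfolded and calculate mode A as (high-force ruptures + low-force ruptures after XMod unfolding) / all curves taken.

I'll use casting buffer and push the contact time toward our gelation time, since the proportions after 200 ms may differ from those in a set gel.

A lone FRET peak won't trigger the large preparation. I'll scale up only a variant whose unlabeled form shows no mode A in this test.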